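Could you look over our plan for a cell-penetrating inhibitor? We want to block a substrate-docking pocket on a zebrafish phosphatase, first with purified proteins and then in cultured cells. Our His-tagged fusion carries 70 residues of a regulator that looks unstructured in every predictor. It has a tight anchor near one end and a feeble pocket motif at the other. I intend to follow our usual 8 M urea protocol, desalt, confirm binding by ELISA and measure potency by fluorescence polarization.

The most useful change is to drop the urea. Your regulator may need local structure to place both motifs at once, and desalting may not bring it back. The anchor could give a convincing ELISA even with potency down tenfold or more. That estimate rests on one protein pair, so test yours.

1. Lyse cold with lysozyme in 50 mM phosphate at pH 8, 300 mM NaCl and 10 mM imidazole. Wash the nickel resin with 20 mM imidazole and elute with 250 mM. Never heat the product.
2. Make an anchor mutant and a pocket-motif deletion by the same route.
3. Replace the ELISA with a solution binding measurement, since washing exaggerates differences in dissociation rate.
4. Calibrate a pocket-specific probe against each phosphatase batch, then fit your fusion's competition constant. Good cooperation should bring it near the overall dissociation constant, with the deletion binding less tightly.
5. If uptake requires urea-treated material, compare its competition with the native batch and confirm by mass that the terminal motif survives.

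Chaperones might refold the fusion inside cells, but that needs testing and cannot rescue your cell-free assay.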